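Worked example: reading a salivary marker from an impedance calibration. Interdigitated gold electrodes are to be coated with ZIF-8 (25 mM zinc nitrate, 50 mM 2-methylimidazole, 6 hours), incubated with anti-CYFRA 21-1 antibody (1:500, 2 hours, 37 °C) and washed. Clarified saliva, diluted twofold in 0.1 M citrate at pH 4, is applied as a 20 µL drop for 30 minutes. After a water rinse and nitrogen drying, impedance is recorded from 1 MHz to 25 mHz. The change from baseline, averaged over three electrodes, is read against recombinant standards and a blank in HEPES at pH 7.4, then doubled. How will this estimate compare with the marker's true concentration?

The estimate will bear no dependable relationship to the true concentration, because the sample diluent destroys the sensing layer.

ZIF-8 consists of zinc ions linked by 2-methylimidazolate. At pH 4 the linker becomes protonated and releases the zinc, while citrate binds the freed metal and drives dissolution further. The drop contains about 50 mM citrate, or 1 µmol in 20 µL. A thin coating of roughly ten micrograms holds only about 0.05 µmol of zinc, so citrate is in large excess, and saliva's weak buffering will not restore neutrality. Thirty minutes is ample to strip much or all of the film. The antibody and any captured marker then leave with the rinse.

The change from baseline therefore mainly records loss of coating. The standards and blank, at pH 7.4 in HEPES, keep their film largely intact and cannot correct for this. If stripping shifts the signal in the same direction as binding, the result will be falsely high. If it shifts it the other way, the result will be very low or negative. Three electrodes may agree closely simply because all three dissolved alike.

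To obtain a usable measurement, dilute the saliva in the same pH 7.4 HEPES as the standards and verify recovery of marker spiked into saliva. Exposing one electrode to the citrate diluent alone should confirm the fault by giving a large shift with no CYFRA 21-1 present.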